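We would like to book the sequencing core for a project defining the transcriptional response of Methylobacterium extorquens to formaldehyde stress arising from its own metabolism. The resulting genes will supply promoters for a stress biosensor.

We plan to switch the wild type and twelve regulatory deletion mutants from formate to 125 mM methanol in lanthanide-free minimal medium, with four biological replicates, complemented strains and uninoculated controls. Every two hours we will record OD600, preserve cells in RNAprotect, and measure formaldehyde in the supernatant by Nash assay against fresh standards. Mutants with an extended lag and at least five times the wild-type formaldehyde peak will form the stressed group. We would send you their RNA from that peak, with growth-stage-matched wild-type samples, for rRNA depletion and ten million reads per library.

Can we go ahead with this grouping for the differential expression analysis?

Without lanthanides, methanol is oxidized mainly by MxaFI in the periplasm, so formaldehyde can reach the medium without ever entering the cytoplasm. Your grouping therefore measures what escapes, while the promoters you want will mostly respond to what builds up inside. A mutant with excess methanol dehydrogenase activity could release a great deal while its tetrahydromethanopterin pathway keeps the internal pool modest. Another, with slow oxidation and poor clearance, could be stressed without approaching your fivefold threshold. Formaldehyde does cross membranes, so I would expect some correlation, but regulatory deletions are especially likely to disturb it.

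The assay itself worries me little. Fresh standards and uninoculated controls cover calibration and formaldehyde arriving with the methanol, and complementation covers secondary mutations. None of these shows which side of the inner membrane the formaldehyde is on.

The extended lag does not settle that either. Cells leaving formate can stall because they are slow to adjust their metabolism, while continuing to oxidize methanol and spill the product. They would meet both criteria, yet their RNA might chiefly reflect growth arrest. The wild type may also experience a brief internal pulse during the switch, in which case using it as the unstressed reference could cancel out your most sensitive promoters. Ten million reads and four replicates should be ample, but cannot repair those labels.

There is also the difficulty that every stressed sample lacks a regulator and every reference sample has it. Some differences will follow from the deletion alone, and would make poor biosensor candidates.

I am fairly confident the grouping is too uncertain to sequence as it stands, although it may prove correct. Run the time course and bank the RNA, but assign the groups using formaldehyde measured in rapidly harvested cells from parallel aliquots without RNAprotect, normalized to biomass and corrected for carried-over medium. Then sequence the high and low samples alongside each selected strain's own sample from before the switch, so that induction can be separated from standing effects of the deletion.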